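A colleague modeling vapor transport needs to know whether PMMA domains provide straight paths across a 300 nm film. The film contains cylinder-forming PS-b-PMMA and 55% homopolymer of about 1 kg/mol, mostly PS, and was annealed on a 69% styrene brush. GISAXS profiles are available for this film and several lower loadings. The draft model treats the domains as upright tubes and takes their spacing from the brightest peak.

Start with the wall. Chain ends favor it, and short chains have many ends per gram, so they probably accumulate there. Horizontal cylinders let PS homopolymer cover the PS-rich brush, compensating for excluded PMMA. Horizontal lamellae would exclude much more PMMA. Hence, contrary to neat-copolymer rules, expect lying cylinders and mostly standing lamellae.

A lying hexagonal lattice puts first-order reflections 30° above the plane, giving an in-plane position of q* cos 30° = 0.866q*. Trace the primary position q* from low loading and test that ratio. If it holds, discard the upright tubes. Because the mechanism is inferred, verify with a cross section.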